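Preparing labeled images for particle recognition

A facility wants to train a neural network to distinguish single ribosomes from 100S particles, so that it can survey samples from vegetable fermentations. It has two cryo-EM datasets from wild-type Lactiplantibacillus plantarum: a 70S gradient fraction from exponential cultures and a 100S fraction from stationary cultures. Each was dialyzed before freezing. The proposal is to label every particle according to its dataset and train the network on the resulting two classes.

The significant detail is that L. plantarum has long-form hibernation promoting factor (HPF). Two copies of this protein hold together stably, so a ribosome can sediment at 70S while carrying a free binding domain. That domain probably recruits a vacant ribosome after fractionation. The supposed negative examples may thus include plenty of authentic dimers. A network trained on them could learn to overlook dimers, or to separate the datasets by ice thickness.

Labels must come from the particles themselves.

1. Survey both datasets, expecting each to contain both kinds of particle.
2. Where an entire dataset must serve as a negative, obtain it from cells lacking HPF or its C-terminal dimerization domain.
3. Label a subset of each dataset manually. For D dimers and M monomers, report 2D/(2D+M) as the fraction of ribosomes paired. Neither this value nor the network's later output directly measures hibernation in the fermenting cells.
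4. Evaluate automated picks on annotated images withheld from training. The sparse center of a dimer encourages misplaced picks, and monomers can survive 2D and 3D classification. Continue manually when that occurs.
5. Validate positive labels by their consistent 30S–30S junction. Include the different rotational conformations, and exclude chance neighbors.
6. Run a joint classification of dimers, recording the fraction each came from. If both fractions populate the same classes, place them in one positive set.
7. If a reference map is also wanted, refine one ribosome or subunit within a soft mask to limit blurring from its moving partner.

Support for this behavior comes from a single species and preparation method, so the hand counts are essential. Unexpected pairs can be followed up with an HPF immunoblot and a repeat gradient of the dialyzed 70S sample, in which a fresh 100S peak would demonstrate dimers in solution. The expectation does not carry over to Escherichia coli, which uses ribosome modulation factor and short HPF.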